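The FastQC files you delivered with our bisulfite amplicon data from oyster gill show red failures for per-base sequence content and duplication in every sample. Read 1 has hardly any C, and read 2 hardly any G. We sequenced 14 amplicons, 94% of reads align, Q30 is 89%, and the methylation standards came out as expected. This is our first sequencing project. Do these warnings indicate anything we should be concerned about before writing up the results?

No, both warnings are expected for bisulfite amplicons, and your data look good. FastQC assumes a library of random genomic fragments with a balanced mix of bases, so it fails nearly every successful experiment of this kind.

Bisulfite treatment makes unmethylated cytosines read as T, which removes most of the C from read 1. Read 2 comes from the complementary strand, so it loses G instead. Oyster methylation is almost entirely confined to CpG sites, so very little C should survive even in a methylated amplicon.

Duplication is high because you deliberately sequenced the same 14 regions many times over. Don't remove duplicates unless your libraries carry unique molecular identifiers, since deduplicating by position would discard nearly all your data and distort the methylation estimates. Any flags for GC content or overrepresented sequences have the same harmless explanations.

The more informative results are your 94% alignment, 89% Q30 and correctly behaving standards, and these all support going ahead. For the paper, report them along with the depth per amplicon and the conversion efficiency for each sample. You can estimate conversion from the non-CpG cytosines in your existing reads, where about 99% or more should read as T. A minimum of 100 reads per amplicon per sample is a common cutoff. If your pipeline doesn't already do so, exclude primer sequences from methylation calls and count overlapping read pairs only once.

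Oysters are highly polymorphic, and a C-to-T variant at a CpG looks just like an unmethylated site. If a conclusion rests on one CpG that sits near 0, 50 or 100% in different animals while its neighbours stay steady, check it by Sanger sequencing unconverted DNA.

In the methods, it is enough to say that FastQC showed the base composition bias and duplication expected of bisulfite amplicon libraries.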